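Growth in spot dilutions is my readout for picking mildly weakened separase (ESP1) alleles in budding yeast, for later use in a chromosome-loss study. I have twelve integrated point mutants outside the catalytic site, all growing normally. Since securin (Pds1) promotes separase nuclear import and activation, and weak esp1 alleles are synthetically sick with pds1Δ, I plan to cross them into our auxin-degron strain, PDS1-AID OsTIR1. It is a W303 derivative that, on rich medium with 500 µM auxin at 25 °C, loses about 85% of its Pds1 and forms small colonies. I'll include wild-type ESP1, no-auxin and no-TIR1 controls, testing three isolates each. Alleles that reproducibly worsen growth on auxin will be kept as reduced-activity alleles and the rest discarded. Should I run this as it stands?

Your selection rule needs the growth differences to come from the ESP1 alleles, the plates to resolve them, and weaker separase to make growth on auxin worse. Three isolates and the wild-type comparison address background variation, while the no-auxin and no-TIR1 controls cover the tag and auxin itself. Small but viable colonies should leave room to see a change.

The direction is less secure. It is borrowed from pds1Δ, but your strain retains about 15% of its Pds1, and securin inhibits separase as well as promoting its import and activation. The small colonies do not tell you which function has become limiting.

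If they are small because too little active separase reaches the nucleus, a weak allele should worsen growth, as you expect. However, the remaining Pds1 might be enough to activate and deliver separase, particularly since it is still synthesised and can act before being degraded, yet too little to restrain it until anaphase. The cells would then be sick from premature cohesin cleavage, and a mildly weakened separase would improve their growth. Synthetic sickness with the deletion does not exclude this, because the deletion removes the helping function entirely.

None of your controls distinguishes these cases, since none contains separase known to be weak. In the second case, your rule would discard exactly the alleles you want.

I would therefore do the crosses and spots, but change the rule to keep alleles that reproducibly improve growth on auxin as well as those that worsen it. Also include one known mild esp1 hypomorph in the same degron background at 25 °C, and use the direction in which it shifts growth to decide which class goes forward as your reduced-activity candidates.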